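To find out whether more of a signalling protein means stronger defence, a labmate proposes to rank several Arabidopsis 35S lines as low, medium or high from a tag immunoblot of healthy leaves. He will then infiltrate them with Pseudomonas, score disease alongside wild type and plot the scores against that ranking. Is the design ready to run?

It needs one change, because the ranking may not survive infection. About a day after Pseudomonas infiltration, 35S output can be down, steady or up. Laboratories report different directions, so he must measure his own lines.

He should blot infected and mock-infiltrated leaves, wild type included, at 14 to 20 hours and at scoring, with at least three plants per group. He needs an antibody against the protein itself, since the tag misses the native copy. He should then plot disease against infected levels, normalised to total protein, and reserve "overexpressor" for lines clearly above infected wild type.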